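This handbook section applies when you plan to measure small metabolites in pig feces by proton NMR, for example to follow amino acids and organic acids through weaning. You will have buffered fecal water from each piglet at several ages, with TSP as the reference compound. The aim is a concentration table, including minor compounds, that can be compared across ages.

Overlay a few equally scaled spectra at 1–5 ppm before committing to a preparation. In rats and chickens, unfiltered fecal water has a variable broad background that integration counts as metabolite, especially affecting weak peaks. Macromolecules are the suspected source. Treat this as something to check for in pigs.

1. Examine both the baselines and TSP, because background can accompany a sharp reference. If all baselines are flat at zero and TSP is sharp, integrate normally.
2. Otherwise, split a few samples so that you can filter one half of each and see what filtration changes.
3. Wash each 3 kDa filter ten times, using 500 μL of water at 14,000 × g for 5 minutes each time. This removes glycerol, which has peaks of its own.
4. Load 350 μL of fecal water and spin at 14,000 × g for 30 minutes at 4 °C. Filter a buffer blank too, to expose artifacts of the procedure.
5. Run both halves and the blank with matched settings. If background or broad TSP appears only in unfiltered halves, filter the whole study. If filtrates or the blank are distorted, examine phasing, water suppression and the filters first.
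6. When absolute concentrations matter, spike before filtration and measure recovery, since the membrane may retain metabolites.
7. If filtration is needed but impossible for every sample, subtract from each point the minimum within 175 Hz on either side. Then subtract the mean of the corrected spectrum's first sixteenth, which must be free of signals. In rat and chicken spectra at 700 MHz, this removes most distortion, but generally lowers concentrations and widens the unusable region around water. A level baseline does not establish accuracy, so confirm key results at nearby widths and in filtered aliquots.
8. Record your choice and use it at every age, so that a change of preparation cannot pass for an effect of weaning.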